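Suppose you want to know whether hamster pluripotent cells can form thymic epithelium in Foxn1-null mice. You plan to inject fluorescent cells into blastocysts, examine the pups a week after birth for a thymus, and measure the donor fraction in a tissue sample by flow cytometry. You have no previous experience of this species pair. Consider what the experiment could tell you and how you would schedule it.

Question 1. If every null pup were weakly chimeric and lacked a thymus, would that show that hamster cells cannot make one?

No, because rescued embryos might have died before birth. Rat cells form kidneys in Osr1-null mice only above roughly 30–40% tail chimerism, and strong chimeras live no longer than E14.5. Donor-associated heart defects may be responsible, or the host mutation may play a part.

Question 2. Can you simply adopt that percentage and deadline?

You cannot, since they describe a different donor, knockout and organ. Thymic rescue might need fewer donor cells and be compatible with birth, but that has to be checked.

Question 3. What should you do first?

Collect a few litters when the fetal thymus is first easy to score, and one or two near term. Record viability, host genotype, donor fraction and thymus formation in every embryo, including non-nulls. Plot organ formation against donor fraction by genotype and age, and see whether rescued nulls persist. Use the fetal endpoint unless they do.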